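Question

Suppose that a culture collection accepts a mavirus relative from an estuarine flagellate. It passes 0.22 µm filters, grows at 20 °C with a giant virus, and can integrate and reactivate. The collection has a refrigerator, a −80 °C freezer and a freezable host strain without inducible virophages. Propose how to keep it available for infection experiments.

Model answer

Long storage invites freezing, yet what must survive here is a function. Biological structures differ in their tolerance of cold, so a sample can keep its substance while losing its activity. The yeast proton pump Pma1, for example, weakens in frozen membranes even with glycerol, while other enzymes go on supplying a misleading signal.

The vulnerable function here is infection. Frozen filtrate might still give a strong DNA signal, and the collection could discard its last living culture in the belief that the isolate was safe. Free mavirus-like particles reportedly lose all infectivity on freezing, although the evidence is thin. Titrating fresh and thawed portions would show whether this relative does too.

The archive should therefore consist of cells. Filter the stock twice to remove giant virus, inoculate the recipient strain, and allow a week for integration. Dilute to 0.3 cells per well, identify carriers by qPCR, and cryopreserve them along with unmodified host. Keep giant virus refrigerated, renewing it every few months. Before accepting the deposit, thaw a vial, induce with giant virus, and confirm recovery after one low-dose amplification in unmodified host.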